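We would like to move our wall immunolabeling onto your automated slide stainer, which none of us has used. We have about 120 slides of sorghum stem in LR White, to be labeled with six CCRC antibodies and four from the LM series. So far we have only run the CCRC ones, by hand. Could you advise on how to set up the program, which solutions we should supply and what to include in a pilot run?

I'd adapt your manual method into two programs, because CCRC antibodies need anti-mouse secondary and the LM series needs anti-rat. If your CCRC buffer contains 500 mM NaCl, which may weaken LM binding, give the LM program 100 mM for washes and antibody dilutions. Ordinary PBS or TBS can serve both.

- Turn off dewaxing, heat retrieval and drying steps. Start with a 30-minute block, two hours in primary and one in secondary, with three gentle washes after each antibody.
- Supply your usual blocker, filtered wash buffer for each program, primaries (try LMs at 1:10), both secondaries (1:200) and mountant. Budget roughly 150 to 300 µl per slide per step, plus dead volume, and confirm this for the instrument before ordering.
- Pilot all ten antibodies on spare sections on adhesive slides, with both no-primary controls, an unstained section for lignin autofluorescence and hand-labeled duplicates. If using two buffers, compare the LMs in both.

Check for lifting, drying and uneven coverage. Once the pilot matches your hand labeling, run each antibody's slides together with a reference section.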